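A hasty reader sees the chelator TPEN stop a process, sees added zinc restore it, and concludes that the process needs zinc. Yet TPEN also strips out copper, and filling it with zinc prevents that as well. Either metal could be responsible, however reproducible the result.

When a reagent has two effects, repeating the same comparison cannot separate them. You need a condition that exposes the second one.

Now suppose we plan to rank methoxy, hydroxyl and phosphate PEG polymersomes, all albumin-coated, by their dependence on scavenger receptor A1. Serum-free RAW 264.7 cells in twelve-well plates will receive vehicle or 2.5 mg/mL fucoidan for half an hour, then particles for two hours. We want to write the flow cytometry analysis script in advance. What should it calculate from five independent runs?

Percentage inhibition is tempting, but it hands everything one competitor does to one receptor, so any side effect becomes part of that receptor's score. Think of fucoidan as TPEN, recognition of albumin as zinc, and uptake of the underlying particle as copper. The resemblance is only in the logic, because fucoidan's second effect is an increase, and its cause is unknown. Scores could come out too low, or negative, and the ranking could be wrong.

In this system, saturating fucoidan raises uptake of all three polymersomes when they carry no protein. There is no established correction factor, so the script needs bare-particle data, with and without fucoidan, from every run. Have it subtract cell-only background and calculate R, median fluorescence with fucoidan divided by that with vehicle. For each surface, test the coating-by-fucoidan interaction on log fluorescence. Report both R values and R(coated)/R(bare), labelling that quotient as a summary that assumes equal enhancement, and never as the receptor's share.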